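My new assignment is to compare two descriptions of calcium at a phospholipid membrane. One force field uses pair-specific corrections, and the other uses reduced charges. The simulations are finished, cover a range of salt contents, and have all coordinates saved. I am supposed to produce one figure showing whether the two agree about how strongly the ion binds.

I should plot directly coordinated ions per lipid against the concentration remaining in bulk water. That means averaging the number of Ca²⁺ ions within 0.325 nm of any phosphate or carbonyl oxygen, each ion taken once, and dividing by all the lipids.

Overlaid density profiles could conceal a large disagreement. On phosphatidylcholine, pair-specific repulsion (NBFIX) keeps many ions from touching the oxygens yet lets them linger at the same depth. If phosphatidylserine is present, its carboxylate oxygens join my selection, and I can't predict which model will bind more.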